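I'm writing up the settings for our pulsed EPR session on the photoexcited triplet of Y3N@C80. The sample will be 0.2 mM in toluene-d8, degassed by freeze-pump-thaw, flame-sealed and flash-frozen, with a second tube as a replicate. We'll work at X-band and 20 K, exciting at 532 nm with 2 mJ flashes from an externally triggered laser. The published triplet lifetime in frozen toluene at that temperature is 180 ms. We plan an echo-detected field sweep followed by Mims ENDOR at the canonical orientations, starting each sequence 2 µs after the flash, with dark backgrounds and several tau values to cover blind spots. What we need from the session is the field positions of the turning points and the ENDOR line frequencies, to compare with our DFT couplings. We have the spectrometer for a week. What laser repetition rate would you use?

A 180 ms lifetime would conventionally put you near 1 Hz, allowing five lifetimes for the ground state to recover. That wait matters when you want undistorted polarization or kinetics. You need field positions and ENDOR frequencies, which are set by the spin Hamiltonian and don't move when some triplets survive until the next flash. The relevant question is therefore how much signal you collect per hour.

At 10 Hz, about 43% of the triplets decay between flashes. If each flash converts a fifth of the available molecules, the fresh triplet yield settles at about 80% of its fully recovered value. Ten times as many shots then gives about 2.5 times the signal-to-noise. Even if each flash converts half, you gain nearly twofold. Those fractions are guesses, but plausible ones, since 2 mJ supplies about as many photons as there are molecules in 50 µL, and only some are absorbed. Going to 20 Hz adds little in either case while doubling the heat.

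The surviving triplets may relax toward thermal populations or accumulate in a longer-lived sublevel. That could change the absorptive and emissive pattern and weaken a particular turning point, but would not shift it. Leftover nuclear polarization could likewise alter ENDOR intensities without moving the lines. Interactions between triplets should be negligible in a good glass at 0.2 mM, where molecules are roughly 20 nm apart and cannot diffuse. Degassing and sealing make photo-oxidation unlikely, and the RF duty cycle will be tiny.

Heating is the remaining concern, since 10 Hz delivers 20 mW to a poorly conducting glass. I expect that to be manageable, but warming could shorten the phase memory time or affect motion of the Y3N cluster.

I would use 10 Hz. On the first morning, compare short field sweeps at 1 and 10 Hz for equal acquisition times, and drop to 5 Hz if the faster one broadens or loses a turning point. I'm fairly sure this is near the best rate, and with weak yttrium ENDOR at several orientations and tau values, the saving could amount to days.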